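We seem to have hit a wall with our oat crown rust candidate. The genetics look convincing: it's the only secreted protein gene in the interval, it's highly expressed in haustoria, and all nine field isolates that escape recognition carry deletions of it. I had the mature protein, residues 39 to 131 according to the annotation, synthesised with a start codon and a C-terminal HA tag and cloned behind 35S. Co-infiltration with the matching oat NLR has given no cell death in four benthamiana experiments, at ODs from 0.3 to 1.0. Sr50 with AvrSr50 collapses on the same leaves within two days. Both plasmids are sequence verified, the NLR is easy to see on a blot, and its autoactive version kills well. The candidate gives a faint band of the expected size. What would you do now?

I would recheck the signal peptide first. At 38 residues it is unusually long, so you may have removed part of the mature protein, explaining both the faint band and the missing response. Confirm the start codon against transcript reads and compare SignalP with PrediSi.

Whatever they predict, test several boundaries, since a few residues can decide recognition. Get the complete coding sequence of an avirulent allele and use PCR to make untagged versions starting at residues 1, 21, 27, 33, 39 and any newly predicted boundary, each with a start codon. Full length alone is unreliable, as secretion can keep the protein from the NLR.

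Next most likely, the HA tag blocks recognition or the protein is unstable, so also make 21 to 131 with N-terminal YFP. Compare them all in one vector on the same leaves, with and without the NLR, adding p19 and scoring to day six. Reproducible NLR-dependent death with any version indicates recognition.

If all fail, try a luciferase cell death assay in resistant and susceptible oat protoplasts. Death only in the resistant line would suggest that benthamiana misses a weak response or lacks a required host partner.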